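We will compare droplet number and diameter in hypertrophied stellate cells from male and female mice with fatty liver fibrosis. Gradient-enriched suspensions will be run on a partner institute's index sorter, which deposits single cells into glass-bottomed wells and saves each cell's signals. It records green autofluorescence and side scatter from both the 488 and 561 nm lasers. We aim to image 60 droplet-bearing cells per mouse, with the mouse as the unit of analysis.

**Gate definition.** We will collect green-bright singlets within a medium side-scatter band. Favouring maximal granularity would fill most wells with opaque, uniformly fluorescent cells whose droplets cannot be measured, although their index records would look convincing. Scatter will be displayed linearly to separate the bands, and taken at 561 nm to avoid any droplet fluorescence excited at 488 nm. The green threshold will exclude dim events and healthy-liver controls.

**Calibration.** Support for this boundary comes from a single model and instrument, so we will establish it locally. For each preparation, 100–200 cells from each of the medium and high bands will be scored as intact, opaque or non-fluorescent by phase contrast and fluorescence. The upper limit will sit where opaque cells begin to outnumber the rest.

**Sample size.** We anticipate that about half of medium-band cells will be intact. We will deposit at least 60/(f × r) events per mouse, where f is the scored intact fraction and r is measured well recovery.

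**Inclusion.** Imaging will take place on the sorting day. Only cells with fluorescence restricted to distinct droplets will be analysed, and we will report the excluded fraction for every animal.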